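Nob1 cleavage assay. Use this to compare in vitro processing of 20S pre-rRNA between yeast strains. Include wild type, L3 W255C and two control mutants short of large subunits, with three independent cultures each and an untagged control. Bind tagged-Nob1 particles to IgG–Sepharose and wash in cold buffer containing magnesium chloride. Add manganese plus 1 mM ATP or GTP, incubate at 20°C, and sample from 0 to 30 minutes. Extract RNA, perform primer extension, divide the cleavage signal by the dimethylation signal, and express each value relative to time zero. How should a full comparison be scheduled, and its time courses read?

Normalizing to time zero assumes that little cleavage occurs during purification. Nob1 is poorly active in cold magnesium buffer and needs the added manganese and warming to cut efficiently in vitro. Washing also removes released fragments. Strain differences arising beforehand should therefore be too small to distort fold increases, and the time-zero lanes display the starting signal directly.

Preparation and gel variation are best shared across strains. Run three blocks, each containing one independent culture of every strain and the untagged control, harvested at matched density. Split each preparation between ATP and GTP, take time zero as the reaction starts, and sample at, for example, 2, 5, 10, 20 and 30 minutes. Process each block's RNA together.

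Plot the normalized ratios for each culture, comparing early slopes and 30-minute values separately for each nucleotide. The untagged control should give negligible signal. A rising ratio indicates cleavage. A consistently flatter W255C curve, with both control mutants resembling wild type, indicates a processing defect specific to the L3 mutation. Similar reductions in all three mutants point to a general effect of large-subunit shortage.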